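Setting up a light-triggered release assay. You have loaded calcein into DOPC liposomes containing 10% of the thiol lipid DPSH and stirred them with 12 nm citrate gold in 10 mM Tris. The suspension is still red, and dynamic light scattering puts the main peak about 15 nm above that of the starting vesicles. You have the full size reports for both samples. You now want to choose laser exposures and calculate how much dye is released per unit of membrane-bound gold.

Remake the liposomes with a positive charge before tuning the laser. The phosphate on DPSH makes your present vesicles negative, so in dilute buffer they repel citrate gold before Au–S bonds can form. Your gold is probably free, and a fitted peak can move 15 nm without any binding. Look in your reports for a separate gold peak, a lowered Z-average and polydispersity near 0.3.

Extrude DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, and confirm a positive zeta potential in Tris. Add 100 µL at 3 mg/mL to 220 µL of stirring colloid (about 1 mM gold atoms). Stir for two hours at room temperature, and vary the ratio to find the highest loading that does not aggregate.

Begin irradiation once comparison with bare vesicles and gold alone shows a Z-average gain of roughly 15–45 nm, no extra peaks, polydispersity around 0.2 or less, a reduced positive zeta potential and a plasmon red shift near 10 nm after liposome subtraction. These approximate signs support attachment, but your calculation still needs a separate measurement of bound gold.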